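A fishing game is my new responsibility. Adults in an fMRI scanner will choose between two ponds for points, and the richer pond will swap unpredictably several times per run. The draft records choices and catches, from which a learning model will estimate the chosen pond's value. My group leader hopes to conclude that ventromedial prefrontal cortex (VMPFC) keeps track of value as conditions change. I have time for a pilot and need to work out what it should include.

A quick map of chosen value would credit value with any activity that follows confidence, since both can fall after a swap and recover with learning. In young adults learning from monetary gains and losses with ratings, confidence predicts VMPFC activity during option viewing better than fitted value does. Whether that extends to reversals is an open question. If it does, our headline would outrun our evidence, so my pilot must measure both.

I'll show the ponds for 1.5–3.5 seconds and remove them for 0.5–3 seconds before displaying which button selects which. Before revealing the catch, I'll ask how probable it is that the currently richer pond was chosen. The cursor will start randomly on a scale from 50% to 100%, in steps of 5%.

One randomly selected trial per run will determine an honesty bonus of 5 game euros at €0.30 each. I'll draw r between 50% and 100%. A rating at or above r wins the bonus if the choice was correct, while a lower rating wins it with probability r.

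Next I'll z-score value and confidence within each person and run, across all conditions, and examine how strongly they correlate. Both will modulate the same pond-viewing regressor. Serial orthogonalisation must be off, or the first variable will receive everything they share. In one VMPFC mask chosen independently of these data, I'll fit value with and without confidence, changing nothing else. I'll test the joint coefficients against zero and use a paired t-test for their difference.

Should value survive, I can report a signal beyond rated confidence. Should it fail while confidence proves stronger, I'll report that ratings predict better, without denying value coding. Anything else calls for more data or a design that separates them. Rating could itself alter the signal, so I'll keep the ratings in the main experiment too.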